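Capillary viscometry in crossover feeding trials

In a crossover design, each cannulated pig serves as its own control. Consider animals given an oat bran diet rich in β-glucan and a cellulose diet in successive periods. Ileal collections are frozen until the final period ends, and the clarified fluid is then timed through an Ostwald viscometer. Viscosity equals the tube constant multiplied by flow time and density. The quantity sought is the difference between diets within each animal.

Pairing cannot rescue an effect that storage has hidden, and thawed fluid may display almost none of its β-glucan viscosity. Time each sample twice at one bath temperature: once unheated, and once after sealed heating at 80°C for 10 minutes, mixing and cooling. Thick samples may require a wider calibrated capillary.

Control fluid also thickens on heating, so subtract each pig's heated cellulose value from its heated oat value, and tabulate the unheated results alongside. How closely heating restores the original viscosity is unknown, so check some collections before freezing them.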